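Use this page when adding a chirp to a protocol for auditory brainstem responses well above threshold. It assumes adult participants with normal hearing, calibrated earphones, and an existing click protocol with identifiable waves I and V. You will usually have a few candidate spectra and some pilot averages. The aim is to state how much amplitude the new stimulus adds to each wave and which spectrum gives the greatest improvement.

Start from a white spectrum if you want the largest benefit over clicks. Loud chirps realign cochlear regions but also reduce the basal contribution, probably by splitting its on-frequency drive from the drive supplied by intense low frequencies. Pink spectra worsen this reduction and add no percentage gain at the apex, so even wave V benefits less.

1. Give each click and chirp the same magnitude spectrum and energy, so that only timing differs. The standard chirp offsets a delay of 4.54 × f^(−0.436) ms, where f is in kHz.
2. Work at the protocol's actual level, because spread of excitation depends on intensity.
3. Record both stimuli in quiet and under spectrally matched noise highpassed at 8, 4, 2, 1 and 0.5 kHz. Never skip the chirp runs. Shifted click data retain their original amplitudes and so conceal the loss.
4. Subtract each response from the preceding one to isolate the region between cutoffs. Keep the last response as the band below 0.5 kHz.
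5. Align click and chirp in each band so that latency differences do not masquerade as amplitude changes. Integrate absolute amplitude over roughly 2–5 ms for wave I and 5–9 ms for wave V, adjusted to your data.
6. Report 100 × (chirp − click)/click per band, with intervals from resampling participants. Synchronization alone cannot give negative values, so these flag a competing effect.
7. Compare the pattern with the broadband gains. Wave I leans on the base and should suffer more.
8. Before redesigning the sweep for wave I, look for an I–V interval that falls steadily with band frequency, and for a larger wave I when bands are aligned on its average latencies instead of wave V's. Expect neither. Validate any individual alignment on held-out trials, because noise aligns too.

Support for the band pattern is limited and the mechanism is inferred. Repeat these checks near threshold or with hearing loss, where the ranking may change.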